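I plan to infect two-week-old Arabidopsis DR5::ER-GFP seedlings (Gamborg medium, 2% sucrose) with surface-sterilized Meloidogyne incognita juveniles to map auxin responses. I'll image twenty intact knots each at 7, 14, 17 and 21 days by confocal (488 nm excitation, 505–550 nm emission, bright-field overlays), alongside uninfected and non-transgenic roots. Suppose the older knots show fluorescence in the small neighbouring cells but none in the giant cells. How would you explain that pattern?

I first ask whether a dark giant cell is fairly compared with a bright neighbour. Both share the reporter and settings, but giant cells are much larger, so could a weak GFP signal be diluted below detection? They are packed with ER and very active in protein synthesis, and ER retention keeps GFP in the cell that made it. A faint response could escape me, but hiding one as strong as the neighbours' would take a large loss of signal, which I have little reason to expect.

Depth also differs, and attenuation won't cancel between the surface and centre of a thick knot. That matters if only superficial cells glow, but bright neighbours beside or beneath a giant cell would largely exclude it. I'd check the z-stacks for this and section a few of the largest knots if the centre is unreadable.

My likeliest explanation is therefore a real difference: in older knots, auxin-responsive transcription is concentrated in the surrounding cells, probably those dividing and differentiating into the vascular tissue, especially phloem, that supplies the feeding site. Mature giant cells have little DR5 activity, although they may still contain auxin and may have responded earlier.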